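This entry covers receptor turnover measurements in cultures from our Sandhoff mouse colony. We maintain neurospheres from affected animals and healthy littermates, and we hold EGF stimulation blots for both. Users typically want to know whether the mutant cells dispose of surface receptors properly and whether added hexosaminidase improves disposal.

1. Differentiate the cells into neurons, because progenitors can conceal defects.
2. Pair EGFR with the raft-dependent coxsackievirus and adenovirus receptor (CAR), because normal EGFR loss can coexist with a treatable failure to clear CAR.
3. Stimulate healthy, mutant and enzyme-treated mutant neurons with EGF or canine adenovirus type 2 fiber knob protein, separately, to trigger each route.
4. Express receptor/actin as a percentage of baseline. Judge defect and rescue per receptor, since they may disagree.
5. Confirm clear loss in healthy neurons, because the supporting evidence is slim and may not transfer to mice.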